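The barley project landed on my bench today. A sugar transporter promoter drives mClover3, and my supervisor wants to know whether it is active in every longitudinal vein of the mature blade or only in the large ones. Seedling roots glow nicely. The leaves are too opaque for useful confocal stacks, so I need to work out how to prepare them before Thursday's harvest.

Ordinarily I would fix briefly and use ClearSee, but underfixed veins could lose their fluorescence and look negative. In rice blades, survival depends on the protein: tdTomato, mKOκ and mTurquoise2 need just 1.5 hours, mClover3 needs scraping plus three hours, and mNeonGreen fares poorly despite scraping or overnight fixation. So I'll razor-scrape the upper face, then give three hours in 4% formaldehyde with 0.1% Silwet L-77 under vacuum, released and reapplied every quarter hour. Barley may differ, so I'll check shallow cells in live and cleared pieces at identical settings before scoring veins.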